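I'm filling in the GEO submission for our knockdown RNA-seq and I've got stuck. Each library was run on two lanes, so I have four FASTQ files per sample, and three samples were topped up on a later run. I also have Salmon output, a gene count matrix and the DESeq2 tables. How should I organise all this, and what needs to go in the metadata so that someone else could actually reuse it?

Make one GEO sample per biological library, and list all its FASTQs under it. Lanes and top-ups of the same library are not separate samples. Assuming paired-end reads, most will have four files and the topped-up ones more. Leave them unmerged and gzipped, with unique names such as KD_rep1_run1_L001_R1.fastq.gz, and give each R1/R2 pair its own row in the paired-end section.

For processed data, supply the unnormalised gene count matrix, with columns matching your sample names exactly, and each Salmon quant.sf, renamed by sample so that the files don't collide. Add the complete, unfiltered DESeq2 tables as supplementary files, stating the contrast and which direction is positive.

For each sample, record the cell line, target, guide or siRNA, control type, harvest time, replicate and batch. Identify the three top-ups, noting any change of instrument or read length. The protocols should cover extraction, library kit, poly(A) selection or rRNA depletion, and strandedness. Under data processing, give the genome and annotation releases, software versions, Salmon options, how runs were combined, tximport settings and the DESeq2 design formula.

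Before uploading, generate MD5 checksums and check that the matrix includes the top-up reads. Put everything in one folder, transfer it by FTP, then submit the spreadsheet. You can keep the record private until publication and generate a reviewer token.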